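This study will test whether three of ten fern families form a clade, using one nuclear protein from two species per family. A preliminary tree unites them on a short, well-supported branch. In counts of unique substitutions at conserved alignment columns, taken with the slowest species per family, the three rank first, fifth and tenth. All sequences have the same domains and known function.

The main test will be whether the clade persists under ordinary changes of model and taxon sampling. Extra rounds of divergence screening are needed when a group might consist of the least changed sequences, stranded together as faster relatives attract one another. These families instead occupy the top, middle and bottom of a ranking taken directly from the alignment. Neither shared slowness nor shared speed predicts their grouping, and function does not distinguish them, so the standard analysis applies.

We will review the alignment, mask ambiguous regions and test each sequence's composition by chi-square. We will then infer a likelihood tree under the best-fitting model with 1,000 bootstrap replicates, and repeat the inference under an alternative model. Further runs will omit the fastest sequences, exclude any that fail the composition test, and substitute different outgroups.

If the remaining members stay together with strong support across these runs, we will accept the clade provisionally, as befits a result from one protein. If they do not, we will report the node as unresolved.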